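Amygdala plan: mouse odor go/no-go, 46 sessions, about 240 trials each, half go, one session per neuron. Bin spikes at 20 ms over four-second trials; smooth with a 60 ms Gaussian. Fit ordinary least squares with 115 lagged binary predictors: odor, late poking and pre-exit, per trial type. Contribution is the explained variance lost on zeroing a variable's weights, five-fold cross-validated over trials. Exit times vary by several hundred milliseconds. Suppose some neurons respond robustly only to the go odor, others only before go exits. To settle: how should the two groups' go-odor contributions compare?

Let's start with what this number measures: how much worse we predict held-out firing when the go-odor weights are set to zero. It responds to firing at consistent lags from go-odor onset that the fit has assigned to those weights.

Could an exit neuron give us the same signal? Exits follow odors, and with a fixed delay the two sets of predictors could trade weight freely. Zeroing without refitting could then produce a large, meaningless loss. Here, though, exits vary by several hundred milliseconds, well beyond our 60 ms smoothing. An exit-locked burst moves relative to the odor, so the pre-exit predictors fit it much better. With about 96 go trials in each training set, we have enough information to separate them. Smoothing or activity beginning before the pre-exit window could leak a little into the odor weights, but most of the burst would have to be misassigned to erase the contrast.

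Could we hide a real odor response? It occupies a small part of four seconds, so total explained variance may be modest. Still, a robust response repeats on every go trial, and holding out whole trials prevents smoothing from leaking into the test data. With no odor response, the weights would mostly fit noise, and zeroing them would cost about nothing or slightly improve prediction.

We should therefore see clearly larger go-odor contributions in the go-odor neurons. The exit-only neurons should sit near zero on that measure, with their contribution falling mainly on go pre-exit.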